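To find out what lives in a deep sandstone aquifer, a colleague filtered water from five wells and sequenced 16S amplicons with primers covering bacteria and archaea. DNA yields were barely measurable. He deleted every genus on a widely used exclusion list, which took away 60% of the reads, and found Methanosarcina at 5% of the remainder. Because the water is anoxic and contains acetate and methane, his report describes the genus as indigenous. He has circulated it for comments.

Deleting listed genera and trusting whatever fits the chemistry is common practice, but the lists derive chiefly from bacterial work. Methanogens also occur in extraction blanks and would pass straight through. Deletion even enlarges them by 1/(1 − f), where f is the fraction removed, so his 5% began as 2%.

What he needs most is his own controls. He should sequence field, extraction and no-template blanks with the same archaea-detecting primers, whether or not they give bands. Leftover reagents from the original lots are a partial substitute.

He should then compare counts and prevalence of each exact Methanosarcina variant in the unfiltered data. Variants that recur in wells and are absent from controls are probable residents, worth confirming by independent extraction. Variants comparably represented in controls are possible contaminants, though he should check whether rich neighbouring samples leaked into the blanks.

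The detection may be real, but no safe abundance cutoff is known. For now, the report should say that its origin is unresolved because contamination could not be excluded.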